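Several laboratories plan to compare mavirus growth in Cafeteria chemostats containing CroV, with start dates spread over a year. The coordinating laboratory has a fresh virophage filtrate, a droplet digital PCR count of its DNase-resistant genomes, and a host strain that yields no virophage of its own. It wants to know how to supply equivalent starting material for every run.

The natural first move is to freeze aliquots and dose by genome count. However, infectious dose equals genomes added times the infectious fraction, and droplets measure only the first factor. Freezing reportedly sends the second to zero. This is thinly documented, but can be checked by growing thawed and refrigerated samples with host and CroV.

An integrated genome needs only its cell to survive freezing. Since CroV kills cells, remove it with two 0.22 µm filtrations, inoculate the virophage-free strain, and passage for a week.

Now let m be the virophage copies per host genome in washed cells. Independent integration gives a carrier fraction of 1 − e^(−m). Choosing m between 0.1 and 0.3 makes about 10–26% of cells carriers, mostly with one copy. Seeding 0.3 cells per well therefore gives only a few carrier clones per 96-well plate. Screen several plates, cryopreserve the positives, and distribute one clone whose recovery you have verified.

Each laboratory then induces thawed cells with CroV. Induction yields little, while excess virophage inhibits CroV, so one gentle amplification follows in unmodified host, at multiplicities of 0.1 for CroV and no more than 0.01 for virophage.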